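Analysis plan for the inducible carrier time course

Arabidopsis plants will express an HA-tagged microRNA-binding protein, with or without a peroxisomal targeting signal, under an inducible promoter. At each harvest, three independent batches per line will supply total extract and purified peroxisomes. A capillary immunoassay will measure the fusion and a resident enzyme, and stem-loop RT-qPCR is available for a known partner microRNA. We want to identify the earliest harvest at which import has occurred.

A tagged carrier that is abundant in total extract can deliver RNA while barely registering in peroxisomes, whichever antibody is used. Our endpoint will therefore be the earliest reproducible appearance of the microRNA in peroxisomes of the targeted line alone. Both lines must contain it in total extract and show comparable marker recovery. Fusion assays will receive more peroxisomal protein than marker assays, with inputs titrated and reported. A missing fusion peak will not overrule cargo delivery. Because the precedent covers only two proteins, we will first pilot this readout with ours.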